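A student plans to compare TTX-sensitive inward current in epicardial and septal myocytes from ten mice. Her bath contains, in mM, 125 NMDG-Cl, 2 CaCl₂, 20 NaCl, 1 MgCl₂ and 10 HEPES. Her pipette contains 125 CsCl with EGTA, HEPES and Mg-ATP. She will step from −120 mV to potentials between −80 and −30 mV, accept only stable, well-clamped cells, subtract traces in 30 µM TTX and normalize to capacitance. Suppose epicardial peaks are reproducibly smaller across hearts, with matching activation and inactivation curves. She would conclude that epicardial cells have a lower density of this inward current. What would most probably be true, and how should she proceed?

A smaller peak could come from fewer available channels at the holding potential, but −120 mV should remove nearly all resting inactivation, and the matching inactivation curves argue against a regional difference there. Poor voltage control could also distort peaks. However, 20 mM sodium keeps the current manageable, she rejects badly clamped cells, and unequal errors would tend to separate the activation curves.

Could another current be contributing? With 2 mM calcium, some L-type current may appear near −30 mV, but it should largely cancel on subtraction in stable cells. Transient outward potassium current does vary by region, yet she has caesium inside and no added potassium, and any remainder should subtract out too. Calcium passing through sodium channels should be minor with this much sodium present.

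Next I wonder whether epicardial current could be present but missed. The cardiac sodium channel is relatively resistant to TTX, with half block at around one or two micromolar, but 30 µM should remove over ninety percent of it, along with the more sensitive neuronal isoforms. A different isoform mixture would therefore change the recovered fraction only slightly. Stopping at −30 mV might just clip the peak of the current-voltage relation, but with matching activation that affects both groups alike. Capacitance normalization accounts for cell size, and reproducibility across hearts makes an occasional poor isolation an unlikely cause.

None of these alternatives explains the result well, so I am fairly confident that the epicardial cells really would have a lower density of TTX-sensitive inward current, most of it carried by Nav1.5. She should go ahead as planned, comparing the regions within each heart with the mouse as the unit of replication, and draw the conclusion as she has worded it.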